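The Ucp1-CreERT2 mouse is supposed to delete genes in brown fat alone. I've been reading that it also acts in a few cells of the brain's choroid plexus, a structure that routine checks of likely organs miss.

CD115 has a similar weakness as a macrophage label. In the resting mouse abdomen, apparent dendritic cells bear it too, and pad the count unless another stain separates them. Both tools seem exclusive until someone looks more widely.

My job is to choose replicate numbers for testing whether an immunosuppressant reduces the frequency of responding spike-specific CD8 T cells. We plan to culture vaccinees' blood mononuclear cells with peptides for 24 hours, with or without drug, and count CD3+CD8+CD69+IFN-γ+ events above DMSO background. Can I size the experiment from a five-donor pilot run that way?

I'd be trusting a marker rule, and whatever else satisfies it would enter my estimates. My counterparts to those brain and dendritic cells are mucosal-associated invariant T (MAIT), γδ and NK cells. True responders' IFN-γ activates them, and by 24 hours they can predominate among producers. I'd overestimate specific events per well, plan too few wells, and perhaps mistake bystander suppression for my intended effect.

Their activation is peptide-dependent and includes CD69, so neither subtraction nor that gate helps. I'll pilot at about eight hours or, if the drug needs 24, remove TCRγδ+ and Vα7.2+CD161-high cells from live CD3+ events before gating CD8. Then I'll calculate replicates from those conventional-cell counts and their variance.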